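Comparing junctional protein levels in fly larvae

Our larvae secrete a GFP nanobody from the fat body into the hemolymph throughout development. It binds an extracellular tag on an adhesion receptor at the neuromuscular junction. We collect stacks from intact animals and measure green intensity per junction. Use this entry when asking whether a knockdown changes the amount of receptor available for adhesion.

Do not report brightness as surface abundance until you have completed step 2. Label travels inward with receptor and may build up despite acidification and degradation. A knockdown that holds receptor at the membrane can therefore reduce fluorescence.

1. Build a version with a cytoplasmic red tag, plus a control lacking the extracellular tag. The control tests labeling specificity. Red-only puncta suggest newly made receptor in transit, while dual labeling shows present or previous surface residence.
2. Establish the main source of green in normal larvae, because this sets the expected direction of change. Compare integrated punctate and diffuse signal. Bleach both pools of directly tagged receptor, since membrane refills by diffusion and isolated vesicles recover poorly. Adhesive clusters may be immobile too, so check AP-2 and Rab7 overlap. With internal signal I and surface signal S, abolishing uptake lowers steady-state brightness unless S grows by a factor of at least 1 + I/S.
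3. Report total green and puncta per micron as separate outcomes. Their joint decline should raise suspicion of reduced endocytosis before any claim of surface loss.
4. Inhibit dynamin acutely with temperature-sensitive shibire, giving controls the same heat treatment. Count by region, since responses may differ. Puncta that disappear are probably endocytic. Those that stay may be too, because some uptake can continue without dynamin. Verify inhibition, then use dual labeling, endosome markers and AP-2 depletion.
5. Inspect red signal and hemolymph nanobody. Poor expression, cell body retention and failed secretion also cause dimming.
6. Confirm the distribution with a direct tag at the native locus, because excess expression can itself mislocalize receptor.

Support for the dimming prediction comes from a single worm receptor, so determine its size in flies yourself. It does not extend to cold surface staining, pHluorin, or reporters dominated by plasma membrane signal, all of which may brighten when uptake stops.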